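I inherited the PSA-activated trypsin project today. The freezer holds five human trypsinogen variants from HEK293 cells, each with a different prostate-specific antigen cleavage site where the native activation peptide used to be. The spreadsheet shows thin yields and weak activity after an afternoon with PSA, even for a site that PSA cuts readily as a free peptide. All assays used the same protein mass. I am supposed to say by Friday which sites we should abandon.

A quick ranking would blame the sites for a defect they may all have inherited from the scaffold. Every variant has lost the acidic propeptide. That can depress expression and cost around three quarters of the activity after activation. Loading equal mass does not rescue the comparison, because I cannot assume equal amounts of activatable zymogen. Low yield and low activity together point me toward the construct.

I will reclone in the order signal peptide, complete native propeptide, PSA site, mature trypsin, and tag. PSA should then remove the propeptide as it exposes the exact mature N-terminus.

The evidence behind this is slim, so I want both versions of each site made side by side, with separate columns for yield and activity per milligram. I will follow them to a plateau with and without PSA, calculate activated over untreated Vmax, and verify processing by immunoblot and N-terminal sequencing. I must also check that our samples lack enterokinase, which would still activate the new proteins.

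On Friday I will recommend keeping all five until that retest.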